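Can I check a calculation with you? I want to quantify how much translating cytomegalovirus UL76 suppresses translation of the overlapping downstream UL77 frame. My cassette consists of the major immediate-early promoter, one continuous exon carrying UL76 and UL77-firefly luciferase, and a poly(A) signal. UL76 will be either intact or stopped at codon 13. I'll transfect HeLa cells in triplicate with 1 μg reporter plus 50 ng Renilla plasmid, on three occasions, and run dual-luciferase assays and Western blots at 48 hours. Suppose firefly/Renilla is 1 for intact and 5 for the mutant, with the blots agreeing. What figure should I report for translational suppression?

I start with what the light measures, which is accumulated UL77-luciferase, reflecting both the amount of message and its translation. The blots support a real protein difference, but they can't separate those two contributions. If there were no translational effect, I would need about five times more mutant mRNA to explain your result.

Could the early stop change the message that much? Nonsense-mediated decay is my first thought, but a single exon leaves no downstream exon junction complex to trigger its strong form. Decay prompted by a long untranslated tail remains possible, although both constructs have a long stretch after the UL76 stop. Any extra decay should also fall on the mutant, lowering its output, so it would hide some suppression and could not create this increase.

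I also wonder about UL76 protein, which only the intact construct makes and which could affect cell health or expression. Cotransfected Renilla should absorb most general effects. Explaining the result this way would take a fivefold effect selective for the firefly cassette, which seems less likely than ribosomes on a long overlapping frame being carried past the UL77 start. Similar raw Renilla values and reporter RNA levels would confirm that.

I would report fivefold suppression, or 80%, calculated as 1 − 1/5. I'd word it as “intact UL76 reduced UL77 reporter expression by 80% relative to the codon-13 stop mutant,” with translational suppression as the likeliest explanation. Naming the comparator matters because the mutant still initiates at UL76 and translates a short upstream frame.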